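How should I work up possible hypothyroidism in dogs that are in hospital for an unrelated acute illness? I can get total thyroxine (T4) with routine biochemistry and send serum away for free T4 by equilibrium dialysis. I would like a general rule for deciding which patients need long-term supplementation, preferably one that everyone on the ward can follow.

**Accepted answer:** The usual first move is to screen with total T4 and let dialysis settle any low result. The trouble is that, in acutely ill dogs without hypothyroidism, low free T4 turns up in precisely the group that your screen selects. It is seldom low when the total is normal, but can be low when the total is low. Two low numbers can therefore lead to years of treatment that the dog never needed.

For the individual patient, leave the diagnosis open, treat the presenting illness and repeat the thyroid tests once the dog is better. Two to four weeks after discharge is a serviceable interval, without being a proven optimum. You wait longer for an answer, and the approach depends on the illness clearing. Misleading results are less well characterised in chronic disease, so seek confirmation there as well.

Then decide whether inpatient dialysis is worth ordering at all. Among sick dogs with low totals and presumably normal thyroids, reported rates of normal free T4 stretch from about 40% to 97% across laboratories, so you need to know where yours sits.

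1. Request its rate for sick dogs with low total T4 in which hypothyroidism was later excluded. Do not substitute a rate for all sick dogs, which is lifted by those with normal totals.
2. If it has nothing, keep a ward log until you have about 20 such dogs. Bring them back whether free T4 was low or normal, or the count will be biased.
3. Divide the number with normal admission free T4 by the number logged. Quote both ends of the reported range until then.
4. If nearly all were normal, keep ordering it to head off false diagnoses. If plenty were low, attach little importance to lows and test after recovery when you can.

Make your ward rule that a low free T4 during illness gets a recheck before it gets a diagnosis.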